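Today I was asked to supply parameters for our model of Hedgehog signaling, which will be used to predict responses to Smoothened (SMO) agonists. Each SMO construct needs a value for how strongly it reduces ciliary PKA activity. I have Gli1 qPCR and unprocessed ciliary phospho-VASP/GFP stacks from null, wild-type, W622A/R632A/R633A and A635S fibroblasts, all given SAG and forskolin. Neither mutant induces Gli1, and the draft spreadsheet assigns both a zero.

Those zeros came from transcription, so I cannot use them. The triple mutant can still suppress the reporter, which could put its entry near the opposite end of the scale. A635S, engineered to make the pseudosubstrate phosphorylatable, is the one I expect to suppress less, though it may not deserve zero either.

I will first check that ciliary SMO was matched and that forskolin gave an intermediate, H89-sensitive response. From sum projections, I will subtract each cilium's surrounding ring mean in both channels and calculate R, the corrected phospho-VASP divided by corrected GFP. Using each biological replicate's means, I will calculate relative suppression as (R of null − R of mutant) / (R of null − R of wild type).

Gli1 gets its own column, and the model must allow a low reporter signal without transcription. I will label my values as reporter suppression, since they measure neither binding affinity nor PKA outside cilia. With little evidence and conflicting results between labs, I need to see the pattern in our own images before fixing any parameter.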